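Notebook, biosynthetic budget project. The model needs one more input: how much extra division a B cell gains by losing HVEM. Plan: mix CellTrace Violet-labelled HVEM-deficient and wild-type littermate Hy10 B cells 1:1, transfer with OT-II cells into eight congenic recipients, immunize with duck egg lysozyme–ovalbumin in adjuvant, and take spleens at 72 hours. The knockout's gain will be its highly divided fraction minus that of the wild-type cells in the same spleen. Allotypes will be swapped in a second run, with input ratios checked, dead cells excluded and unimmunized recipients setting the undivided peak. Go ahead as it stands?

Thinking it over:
Before booking mice, I should check that this subtraction gives the quantity the model will use. Dye resolution seems adequate. At 72 hours, allowing for the lag before the first division, most responding cells should still fall within the range CellTrace Violet resolves, and unimmunized recipients anchor the undivided peak. Allotype effects and unequal inputs are covered by the swap and the ratio check, and three days leaves little time for rejection.

Could the stimulus be too strong to reveal a difference? Duck lysozyme binds the Hy10 receptor much more weakly than hen lysozyme does, and the ovalbumin recruits OT-II help, so division should remain sensitive to how much help each cell gets. That suits HVEM, which restrains help by engaging BTLA on the T cell.

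But that mechanism makes me doubt my baseline. Both populations draw on the same OT-II cells. If knockouts obtain more of a limited supply of help, their wild-type neighbours may divide less than they otherwise would. My difference would then contain the knockout's gain plus the wild type's loss. The same gap could arise from extra division, from a redistribution with no net increase, or mostly from suppression of the wild type. Sharing a spleen is ideal for asking which genotype wins, but a biosynthetic budget would book the whole gap as additional biomass. Swapping allotypes cannot expose this, because every immunized mouse still contains knockout competitors.

I'll add one group to each run: recipients of a 1:1 mixture of two allotype-marked wild-type populations, with the same total B cells, OT-II cells and immunization, handled on the same day. The model's input will be the knockout's division relative to that baseline, accepting the extra variation between mice. Comparing wild-type cells across the two groups will show how much they lose beside knockouts. I can't tell whether competition is already appreciable by day three, but it is plausible enough that I won't use the within-spleen difference alone.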